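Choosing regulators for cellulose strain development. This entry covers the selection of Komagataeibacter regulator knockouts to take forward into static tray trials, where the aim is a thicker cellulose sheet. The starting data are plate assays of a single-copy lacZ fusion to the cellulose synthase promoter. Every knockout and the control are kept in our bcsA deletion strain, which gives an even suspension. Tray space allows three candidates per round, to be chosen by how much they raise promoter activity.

A ranking taken straight from these plates could award tray space to knockouts that raise transcription only when cellulose synthesis is blocked. The control's matching bcsA deletion cannot cancel an interaction between the mutations.

1. Rebuild the candidates and control with the reporter and intact cellulose genes, because the trays will contain producing cells. Include low scorers where possible, as distortion could run either way.
2. Grow both sets statically in tray medium at tray temperature, because regulatory effects depend on conditions.
3. Homogenise sheet and liquid together and read OD600 from the assayed suspension. Check total protein if fragments persist, since missed biomass inflates activity.
4. Rank by the intact knockout-to-control ratio, recording confidence intervals and absolute differences. Ratios near one give no transcriptional reason to advance a strain.
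5. Test each knockout's interaction with bcsA by two-way ANOVA on log activity. Reuse the easier background only where the ratios agree within a narrow interval. This problem rests on limited evidence from another organism, so it may be absent here.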